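Two residues, lying third and fourth before a peptide's binding core, can make a severalfold difference to how well it stimulates T cells. They look dispensable, but deleting them can cost potency, and glycine stand-ins recover only part. They possibly stabilise the peptide on the MHC molecule that displays it.

The membrane anchors of some proteins look equally dispensable in yeast two-hybrid assays, which detect binding in the nucleus. Without them, genuine partners can score negative, perhaps having lost a contact surface or their alignment. In each case, material outside the presumed working part contributes to its performance.

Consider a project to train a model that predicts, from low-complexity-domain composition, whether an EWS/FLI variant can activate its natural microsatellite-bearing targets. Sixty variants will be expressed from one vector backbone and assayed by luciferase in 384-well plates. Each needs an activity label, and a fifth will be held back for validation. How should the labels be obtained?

The economical choice, a microsatellite before a basal promoter, again keeps only the presumed working part. The repeat answers to the peptide core, and its native neighbourhood to the flanking residues or anchor. Some functional variants could be labelled dead, and the model would learn overly strict requirements. Held-back variants, sharing the bias, would not expose it.

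The risk is real: an EWS mutant can give almost nothing on the isolated repeat and wild-type output on the native promoter, possibly through compensation by other factors. Unlike the parent peptide, though, the longer construct is no final standard, since that mutant rescues endogenous genes only partly. How many variants behave this way is unknown.

Assay all sixty on the isolated NR0B1 repeat and on about 1.6 kb of native promoter. For each reporter separately, divide the variant's fold induction minus one by wild type's minus one. Check representatives by endogenous rescue, and use three labels: active on both, context-dependent, and inactive only where both fail.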